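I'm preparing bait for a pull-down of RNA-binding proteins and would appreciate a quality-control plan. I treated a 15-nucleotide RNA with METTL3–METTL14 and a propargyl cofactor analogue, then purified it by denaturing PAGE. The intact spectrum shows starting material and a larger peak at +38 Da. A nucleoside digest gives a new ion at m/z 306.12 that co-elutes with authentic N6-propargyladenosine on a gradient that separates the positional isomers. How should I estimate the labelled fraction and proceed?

Treat the +38 Da peak as your singly propargylated RNA and quantify it in the ordinary way.

With gel-purified propargyl RNA, I always check which atom carries the group. An adenosine N3 adduct opens and deformylates during that workup, ending at +28 Da and giving m/z 296.13 in a digest. Your nucleoside matches the N6 standard, as expected for this enzyme. That isomer is stable, so your peaks mean just what they appear to mean.

Integrate the unmodified and +38 Da signals in the deconvoluted spectrum, and divide the +38 area by their sum. Report the result as an estimate, since the two strands may ionise slightly differently. If you need a firmer figure, use your authentic standard to build a calibration curve for the digest.

Next, click an aliquot to biotin azide under copper catalysis and look for a slower band on a gel. Then label the rest, remove excess biotin and load the streptavidin beads according to the amount of biotinylated RNA. Carry untreated RNA through as your background control.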